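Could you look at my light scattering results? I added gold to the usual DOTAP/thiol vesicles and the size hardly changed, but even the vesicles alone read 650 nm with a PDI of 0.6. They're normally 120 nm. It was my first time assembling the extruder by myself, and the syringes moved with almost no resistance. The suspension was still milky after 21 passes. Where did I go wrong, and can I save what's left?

The vesicles almost certainly bypassed the membrane, and you can very likely save the portion without gold. Extrusion through 100 nm pores should give steady resistance and turn the suspension translucent. Yours still contains large, multilamellar vesicles, which dominate the scattering and would hide any gold binding.

Most likely the membrane tore, creased or sat off centre during assembly. It may also have been left out or confused with a paper spacer, so look for the thin, shiny disc. Next, suspect a missing or badly seated O-ring or a loose housing, particularly if you lost volume. Finally, check the pore size on the box, since a 1 µm membrane would behave much like this. Opening the extruder and holding the membrane up to the light should help settle which it was.

Rebuild it with wetted filter supports inside each O-ring and a fresh 100 nm membrane lying flat between the halves, covering the rings completely. Handle the membrane by its edge with blunt tweezers and tighten the housing by hand. Before risking any sample, pass buffer through and check that you feel some resistance and nearly all of it reaches the other syringe.

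Then give the remaining vesicles another 21 passes, starting slowly and collecting from the opposite syringe. They should clear noticeably within the first several passes, and a sudden loss of resistance means the membrane has torn. If they're very hard to push, dilute them or go through 200 or 400 nm first. You're aiming for your usual 120 nm with a PDI below about 0.15. If they stay large despite proper resistance, make a new film and use fresh buffer.

Don't extrude the portion containing gold, as it will probably clog the membrane. Repeat that step with the rescued vesicles once you've checked their size. If they've stood for more than a couple of days, run an Ellman's test first, because the thiols may have oxidised.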